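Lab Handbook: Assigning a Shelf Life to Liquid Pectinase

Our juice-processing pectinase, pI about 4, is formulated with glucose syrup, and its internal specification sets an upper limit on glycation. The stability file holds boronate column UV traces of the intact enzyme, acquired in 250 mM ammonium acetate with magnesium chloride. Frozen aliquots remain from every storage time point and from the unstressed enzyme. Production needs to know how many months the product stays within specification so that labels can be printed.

1. Check the assay before fitting dates, because its salt can retain unglycated acidic enzyme and falsely shorten shelf life.
2. Rerun unstressed and aged aliquots in magnesium-free 100 mM ammonium acetate, pH 8.6. Adjust that concentration to minimize unstressed binding without losing repeatability.
3. Use 400 mM sorbitol, since incomplete elution understates glycation.
4. Verify both fractions by intact mass, as these conditions are unproven for pectinase.
5. Remeasure every time point, including zero, as bound/total area, because salt bias need not be constant. Set expiry before that trend reaches the limit.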